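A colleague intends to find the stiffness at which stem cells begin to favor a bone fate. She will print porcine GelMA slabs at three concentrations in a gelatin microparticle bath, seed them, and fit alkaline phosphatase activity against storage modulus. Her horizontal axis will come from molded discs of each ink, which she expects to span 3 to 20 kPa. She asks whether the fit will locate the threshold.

The axis could put the threshold more than ten times too high. Highly functionalized 10% porcine GelMA printed in FRESH v2.0 is roughly 15 times softer than its castings, so her whole series may lie near or below 1 kPa. That factor needs checking at other concentrations, so she should not simply rescale the axis. She should measure released prints of every ink, from about three batches, beside matched castings, at seeding and at the assay time. The curve should be fitted against those printed moduli.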